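**Early exposures and later measurements**

Silencing inhibitory neurons too strongly with light, as may happen during calibration, can leave mouse auditory cortex stuck in abnormal bursts. Later trials, lit or unlit, then sample a disturbed circuit, which may mask what those neurons do. When an opening treatment causes lasting harm, careful analysis cannot recover normal function.

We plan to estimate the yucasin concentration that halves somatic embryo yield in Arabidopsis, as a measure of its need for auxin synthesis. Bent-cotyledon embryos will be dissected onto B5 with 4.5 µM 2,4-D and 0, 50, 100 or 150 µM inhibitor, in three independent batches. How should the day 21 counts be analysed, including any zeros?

This plan also opens with an exposure that could disable what it is meant to probe. The first plate is our calibration light, and the explant our circuit. Here, though, damage would enlarge the apparent effect, as deaths drag the curve down and make embryogenesis seem too sensitive.

Newly dissected embryos set directly on yucasin can all die. Why is unknown, and the evidence is one laboratory's observation. Cortex calls for weaker light, but these explants need a day's grace, so amend the schedule before fitting anything.

1. Culture all explants for one day on induction medium without yucasin.
2. Transfer every group on day 1, matching DMSO at 0.1%.
3. Log survival and growth separately from embryo counts.
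4. Fit only doses that leave explants alive, retaining zeros from living tissue.
5. Label zeros from directly plated explants of unknown survival inconclusive, and repeat with preculture.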